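A gene editor would naturally assume that repair templates matching DNA kilobases from a cut will hardly ever work. In the malaria parasite Plasmodium knowlesi, long templates yield plenty of edited survivors, probably because cells lacking the usual end-joining repair must use the template or die.

I also read that earthworm tests inherit their moisture percentage from artificial soil. Natural soils hold water more tightly in fine pores, so the same percentage can leave worms too dry. Each expectation treats a peculiarity of its source as universal.

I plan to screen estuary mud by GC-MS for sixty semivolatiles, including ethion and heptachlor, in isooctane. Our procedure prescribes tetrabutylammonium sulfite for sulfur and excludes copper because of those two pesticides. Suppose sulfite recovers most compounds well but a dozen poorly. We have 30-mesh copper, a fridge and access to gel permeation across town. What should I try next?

Our exclusion is inherited too. It comes from fine powder, which corresponds to the familiar organisms and the artificial soil, while our jar holds granules. As in the editing case, the error should be pessimistic, probably because granules offer less reactive surface. I could end up crossing town while a workable method sits on my shelf.

Coarse granules, activated and well rinsed, spare roughly 80–90% of these pesticides in solvent, and tend to leave fewer compounds badly recovered than sulfite does. So they come next. I'll use concentrated hydrochloric acid, triple rinses with water, methanol and dichloromethane in turn, and overnight refrigeration with enough copper that fresh additions stay bright. Mud may differ, so I'll compare both cleanups on triplicate spiked extracts, looking at the 10th percentile of recovery and whether sulfur is gone.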